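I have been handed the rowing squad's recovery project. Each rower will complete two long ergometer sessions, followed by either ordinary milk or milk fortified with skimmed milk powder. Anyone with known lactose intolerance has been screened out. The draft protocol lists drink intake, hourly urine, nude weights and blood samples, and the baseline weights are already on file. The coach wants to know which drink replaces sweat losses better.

Normally I would calculate (intake − urine)/intake, but that credits a drink with any water leaving in stool. The fortified milk carries more lactose, which tired rowers may absorb incompletely despite our screening. Extra bowel losses could wipe out a urine saving or flip the result.

So my main change is to have every stool weighed and its consistency noted, for both drinks. I will start from water consumed, excluding milk solids and including food water. From that I will subtract urine, sweat, respiratory losses and stool mass multiplied by 0.75, then repeat with 0.90. If the winner changes, I will call it unresolved.

I also need carbohydrate and lactose doses, plus breath hydrogen and symptoms at baseline and half-hourly for four hours or more, after a day low in fermentable carbohydrate. Those flag malabsorption without quantifying lost water. I will phone about later diarrhoea.

Finally, I will inspect each rower's paired results against weight, plasma osmolality and plasma volume. The evidence is too slight to predict which milk wins.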